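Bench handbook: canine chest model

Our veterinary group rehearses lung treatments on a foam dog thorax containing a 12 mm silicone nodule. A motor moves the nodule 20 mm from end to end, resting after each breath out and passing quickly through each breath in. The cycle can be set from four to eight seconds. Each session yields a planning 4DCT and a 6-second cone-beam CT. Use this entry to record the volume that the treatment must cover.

The nodule travels farther than its own width and spends most of its time at exhale. Under those conditions, a fast scan may show little except the resting position, because the remaining path appears in too few projections.

1. Halve the travel to get amplitude A, here 1.0 cm. With diameter d = 1.2 cm, calculate V = πd³/6 = 0.9 cc and the swept volume, V + πd²A/2 = 3.2 cc. The 4DCT maximum intensity projection (MIP) should approach the latter, which checks your reference.

2. Predict the outcome before drawing, because the envelope is lost suddenly. This is the decisive step. A 2 cm target in cos⁶ motion keeps its MIP volume through 10 mm amplitude, but shows only about 1.2V from 15 mm. Scaling by diameter suggests roughly 1.1 cc for our nodule.

3. Scan a series of amplitudes without interpolating between them. That scaling is unproven, since the guidance rests on one size, one scanner and regular motion. It is unverified in live subjects or soft tissue.

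4. Log the waveform and settings. Sinusoidal or hysteresis motion preserves more of the path, while metal artifact reduction can bring on collapse sooner. Another algorithm or period is unlikely to help.

5. Threshold at −600 HU and erase artifacts in a fixed lung window, so that sessions are comparable.

6. Repeat scans for cycles longer than six seconds, because each captures a different part of the breath.

7. Register on the stationary thorax and calculate Dice overlap with the MIP. Around 0.8 suggests a complete envelope, and 0.5 or less suggests collapse. Appearance is unreliable because a collapsed contour looks reassuringly dense.

8. Confirm with a 60-second scan, which samples many breaths. Record the confirmed MIP volume, and never enter a collapsed contour as the volume to cover.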